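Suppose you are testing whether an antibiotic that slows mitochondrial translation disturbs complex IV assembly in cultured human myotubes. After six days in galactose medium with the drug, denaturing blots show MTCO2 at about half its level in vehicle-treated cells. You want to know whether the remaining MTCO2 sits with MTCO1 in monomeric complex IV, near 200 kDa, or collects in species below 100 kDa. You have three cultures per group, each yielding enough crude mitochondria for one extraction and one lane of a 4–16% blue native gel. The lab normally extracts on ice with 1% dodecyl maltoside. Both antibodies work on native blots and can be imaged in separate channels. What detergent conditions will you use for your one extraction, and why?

You need to distinguish MTCO2 in a roughly 200 kDa monomer from MTCO2 in species below 100 kDa. The detergent must therefore release complex IV from the membrane while leaving its core together. It does not need to preserve supercomplexes.

That removes the main reason to choose digitonin, which would spread complex IV among several larger bands when your signal is already halved. Dodecyl maltoside should gather most of it into the monomer, just where you want to measure it.

Is 1% the right amount? At a tenth of that, crude membranes might dissolve incompletely, leaving an unrepresentative sample in the lane. At several times that, recovery would have stopped improving while lipids and loosely held subunits continued to come off, although results on such subunit stripping differ between labs. Between these lies a fairly broad working range, and a brief extraction at 1% on ice normally falls within it.

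A small pellet does raise the ratio of detergent to protein. However, MTCO1 and MTCO2 share an extensive interface, so I would expect peripheral subunits to leave well before those two separate. Halving MTCO2 also does not double the effective detergent dose, because the detergent acts on all the protein and lipid present.

Could the drug produce fragile complexes that break during extraction? It could, but slower translation should mainly yield fewer copies of normal subunits, and nothing here points to an unstable core. Lowering the detergent on that suspicion would exchange familiar conditions for uncertain recovery, while a titration would consume your replicates. The vehicle lanes will show whether the procedure itself generates small species, and the two channels will show whether the subunits migrate together.

I would use the usual 1% dodecyl maltoside on ice, for the lab's usual time, on all six samples. The one precaution is to match mitochondrial protein and extraction volume across tubes, keeping close to the lab's customary ratio. I am fairly confident this will resolve the two pools, although a small species would not by itself prove stalled assembly rather than breakdown.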